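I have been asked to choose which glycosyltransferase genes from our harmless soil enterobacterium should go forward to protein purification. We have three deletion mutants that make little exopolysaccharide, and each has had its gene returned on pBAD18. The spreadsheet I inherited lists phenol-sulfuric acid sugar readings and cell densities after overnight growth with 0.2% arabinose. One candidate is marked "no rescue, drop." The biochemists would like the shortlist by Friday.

My shortlist depends on whether that negative means anything. A multicopy plasmid can leak enough enzyme to restore the polymer without arabinose, and full induction can push production back down to the mutant level. A correct gene could therefore have produced that very row. I need the uninduced cultures, and I need to see what each construct does to the wild type.

For each gene, I will prepare mutant and wild type, each carrying either empty vector or the clone. Starters get no arabinose. I will keep glucose out of the assay medium because it represses the leak. Then I will split all four strains between zero and 0.2% arabinose, adding 0.0002%, 0.002% and 0.02% if there is room, though low doses may induce cells unevenly.

A fixed overnight harvest will not do, since dividing by density cannot correct a long lag. I will follow growth, sample at a comparable phase, and then normalize.

At each dose, percent rescue is 100 × (C − M)/(W − M), where C is the mutant with the clone, and M and W are the empty-vector mutant and wild type at that dose.

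I will read zero arabinose first. Reproducible rescue there keeps a gene on the shortlist, whatever induction does. If induction makes the wild type with the clone grow or produce worse than its vector control, failure at that dose tells me nothing. If rescue is partial and the wild type is unharmed, I will go higher, settling on the lowest dose that gives nearly normal production with normal growth. If nothing works, the gene stays pending until I try one copy under its native promoter.

I should also check a second phenotype, such as lipopolysaccharide banding, which may need a different dose. The evidence for this suppression is narrow, and our genes may well need inducer, so each gets both conditions.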